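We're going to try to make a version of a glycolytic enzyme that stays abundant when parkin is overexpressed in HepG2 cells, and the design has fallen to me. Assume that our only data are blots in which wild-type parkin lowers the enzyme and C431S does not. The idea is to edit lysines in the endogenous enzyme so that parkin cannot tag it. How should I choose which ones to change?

Before choosing lysines, I need to know that the enzyme is being degraded. If parkin is repressing its gene, my edited allele would still sit behind the same promoter. The blots can't settle this, because C431S can weaken repression along with ligase activity.

I'll check whether that applies to our enzyme by measuring its mRNA with vector, wild type and mutant. No repression by wild type, or equal repression by both, lets me keep C431S as the control for degradation assays.

If the mutant represses less, I'll try stable lentiviral expression of wild-type parkin with a nuclear export signal at its N terminus, confirming the shift by imaging and fractionation. I'll bring ordinary wild type down to the same abundance, or the fusion's low expression could masquerade as an effect of location.

Should matched wild type reduce transcript and enzyme while the fusion reduces neither, I'll investigate the promoter first. Should the fusion reduce the enzyme alone, I'll measure ubiquitination and half-life, and start mapping lysines once those support degradation.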